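A methane producer in DNA from deep rock looks convincingly native, yet it may have entered in the laboratory. The lists used to strike out contaminants were built mostly from bacteria, so archaea slip through. I take from this reading that whatever a narrow filter fails to recognise can pass for a discovery.

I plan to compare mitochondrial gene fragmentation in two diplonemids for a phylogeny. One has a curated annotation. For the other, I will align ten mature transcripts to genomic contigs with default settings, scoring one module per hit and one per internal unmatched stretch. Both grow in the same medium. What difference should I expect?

My scoring also turns the unrecognised into the new. The aligner is my incomplete list, and edited sequence my archaea. Because dense A-to-I and C-to-U changes often occupy diplonemid module ends, ordinary ends can be scored as mini-modules. I expect a bias towards greater fragmentation in the second species, although a real difference is possible too.

Blanks won't help here, because the true source would be the adjacent DNA. At every gap I'll extend both neighbours into their genomic flanks, without insertions or deletions, permitting A in the genome against G in cDNA, and C against T. Very short fits prove little. Convincing ones will enlarge existing modules, and unresolved stretches will stay out of the count as unassigned.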